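A fly neurobiologist would naturally assume that one harvest time serves for any stimulus that excites neurons promptly. Yet activity-regulated genes, strongly induced an hour after firing triggered by light, need about ninety minutes in brains bathed in potassium chloride. The lag is unexplained, and sampling at an hour suggests that the stimulus has barely worked.

Mildew assays can mislead in a related way. Some Arabidopsis mutants appear fully susceptible when sparsely inoculated and scored on day five, but resistant when heavily inoculated and scored on day seven. The standard count probably precedes the leaf death that restricts the fungus. In each field, an inherited endpoint falls before the response of interest.

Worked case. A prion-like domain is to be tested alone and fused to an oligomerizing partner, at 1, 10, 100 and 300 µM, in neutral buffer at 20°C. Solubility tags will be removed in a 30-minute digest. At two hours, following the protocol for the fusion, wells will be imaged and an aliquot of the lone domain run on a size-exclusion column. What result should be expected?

The less capable sample is again being examined on another's schedule. Cleavage corresponds to the stimulus or inoculation, and droplets to the delayed response. Expect droplets from the fusion, but the lone domain may well give clear wells and a monomer peak. This invites the unsupported conclusion that its threshold exceeds 300 µM.

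Although the three cases share no known mechanism, a delay is plausible here too. Such domains can remain clear and monomeric for about ten hours after cleavage, then condense at around twelve, probably because nuclei form slowly. The true threshold may therefore lie inside the range that looked empty, and the column offers no reassurance.

Record the early result as "no droplets at two hours, threshold undetermined". To measure it, seal samples on adding protease, keep the temperature constant, and score both constructs together after at least 12 hours. Check at 24 hours for further change and for round droplets rather than fibrils. Report an apparent threshold between the highest clear concentration and the lowest with droplets, stating time, temperature and buffer.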